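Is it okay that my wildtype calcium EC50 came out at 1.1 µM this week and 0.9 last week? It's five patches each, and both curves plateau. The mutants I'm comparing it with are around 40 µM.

Yes, that's fine. A change from 0.9 to 1.1 µM is ordinary variation with five patches per group, and small differences in pH or calcium buffering can easily produce it. Both curves plateau, and your mutants are shifted about fortyfold whichever week you use, so the conclusion is the same.

For the write-up, fit each patch separately, pool the ten wildtype values if conditions were the same, and compare groups using log EC50. Report the geometric mean with its 95% confidence interval, and carry on including a few wildtype patches with each batch of mutants.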